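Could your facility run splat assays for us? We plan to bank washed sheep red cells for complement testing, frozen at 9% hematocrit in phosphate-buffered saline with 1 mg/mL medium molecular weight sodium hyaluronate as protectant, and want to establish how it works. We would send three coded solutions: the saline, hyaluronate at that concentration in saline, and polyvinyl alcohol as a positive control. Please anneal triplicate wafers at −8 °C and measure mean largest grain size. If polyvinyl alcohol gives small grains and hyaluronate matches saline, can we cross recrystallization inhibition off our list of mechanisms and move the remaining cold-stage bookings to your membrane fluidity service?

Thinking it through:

What would a negative splat show? It would show that hyaluronate alone does little to slow grain growth in saline at −8 °C. I need to see whether that carries over to your frozen product.

Is the buffer a problem? No. Salt keeps liquid between the grains, which avoids the false positives seen in pure water. Could a failed assay pass for a negative? That is unlikely if polyvinyl alcohol works. Coding and triplicates also seem adequate for detecting a strong effect.

So what differs between the wafer and the bank? The cells are missing. Does 9% hematocrit matter? It sounds dilute, but freezing changes that. At −8 °C, saline concentrates roughly fourteenfold, leaving about 7% of it liquid. Hyaluronate then approaches 14 mg/mL. Cells excluded from the ice share those same channels. Even after shrinking, they could fill a third or more of that space.

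Could the polymer act differently there? I think it could. Hyaluronate can push cells together by depletion attraction. Sheep red cells normally aggregate poorly, which lowers my concern. But these would be shrunken, crowded cells in concentrated polymer. They might form a packed network that hinders grain boundary movement. Hyaluronate could then slow recrystallization in your suspension while looking inactive alone. None of your three solutions would reveal that.

How sure am I? I am confident about the crowding, but the resulting inhibition is only plausible. Still, you want to exclude a mechanism, and this route is cheap to test.

The splats are worth running, but I would not cross off recrystallization inhibition from those three samples. Add two coded samples at 9% hematocrit, one with hyaluronate and one without, and anneal them identically. Keep the bookings until that comparison is read. If those also match, treat inhibition as unlikely under these conditions and move to membrane fluidity.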